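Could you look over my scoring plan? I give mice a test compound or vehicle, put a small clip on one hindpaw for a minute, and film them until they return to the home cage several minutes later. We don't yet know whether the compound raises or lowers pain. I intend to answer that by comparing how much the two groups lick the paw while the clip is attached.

Score three main outcomes: seconds of paw shaking with the clip on, licking with it on, and licking over a fixed period after removal, starting with five minutes. A mouse in more pain may shake so much that it licks less, so your plan could mistake heightened pain for relief. That competition is likely but unproven, so plot the two behaviors for each animal. More shaking, followed by licking that continues after controls settle, indicates a heightened response. Conclude analgesia only if responding falls, nothing replaces it, and movement is intact.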